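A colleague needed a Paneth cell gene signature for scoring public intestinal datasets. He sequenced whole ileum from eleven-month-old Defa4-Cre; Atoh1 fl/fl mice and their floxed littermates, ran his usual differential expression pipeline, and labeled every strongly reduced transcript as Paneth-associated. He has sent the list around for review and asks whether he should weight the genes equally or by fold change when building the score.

Neither weighting will make this list Paneth-specific. By eleven months, this cross can lose small intestinal goblet and enteroendocrine cells too, since they also require Atoh1. The score would probably track secretory cells generally. Normal colon would offer no reassurance, because that region is spared. Evidence for this broadening is limited, so he should first stain ileum from these animals for lysozyme, MUC2, and chromogranin A and compare counts with the littermates. If several lineages are depleted, he should rebuild the signature from mice aged 6–10 weeks whose other secretory cells are demonstrably intact.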